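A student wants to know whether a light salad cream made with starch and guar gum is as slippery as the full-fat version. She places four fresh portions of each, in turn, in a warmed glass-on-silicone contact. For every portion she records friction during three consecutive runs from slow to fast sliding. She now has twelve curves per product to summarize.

**Which curves should she average?**
She should average the four first runs at each speed, then the second and third runs separately, and compare products within each run number.

**Why aren't one portion's runs replicates?**
Shear and warmth keep changing the sample. Run 1 measures nearly intact salad cream, whereas later runs measure increasingly worked material.

**What could discarding run 1 as running-in hide?**
Friction can drop more between runs in the thickened light product. An initial full-fat advantage may almost disappear by run 2, making the two seem equally slippery.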